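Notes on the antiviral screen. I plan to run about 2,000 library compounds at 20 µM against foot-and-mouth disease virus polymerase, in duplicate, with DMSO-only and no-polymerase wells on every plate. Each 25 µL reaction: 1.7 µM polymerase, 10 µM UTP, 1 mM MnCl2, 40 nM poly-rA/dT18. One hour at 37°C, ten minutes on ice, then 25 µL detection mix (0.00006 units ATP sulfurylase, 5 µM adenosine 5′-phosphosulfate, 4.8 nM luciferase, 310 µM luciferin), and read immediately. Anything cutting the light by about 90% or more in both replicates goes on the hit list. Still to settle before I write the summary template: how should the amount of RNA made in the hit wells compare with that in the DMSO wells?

Your readout is two enzymes removed from RNA. Polymerization releases pyrophosphate, sulfurylase converts it to ATP, and luciferase produces light. Comparing with DMSO assumes that detection works equally well in both wells, but only the test well carries compound into that step, at 10 µM. The no-polymerase wells are dark anyway and cannot reveal the difference.

That error could easily be large enough to create hits. Firefly luciferase is commonly inhibited by flat, aromatic library compounds, and sulfurylase offers another target. Luciferase is only 2.4 nM in the final mixture, and with little sulfurylase and an immediate read, slowing either enzyme dims the signal. By contrast, a true hit must suppress 1.7 µM polymerase with only about a twelvefold excess of compound. Even if just 0.5 to 1% of the library strongly blocked detection, as a rough estimate, that would give 10 to 20 hits, enough to rival or outnumber the real ones. They would reproduce in both duplicates.

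You therefore cannot write that hit wells made 90% less RNA. Expect a mixture in which some made much less, while many, quite possibly most, made about as much as the DMSO wells. Label the result as percent reduction in luminescence. Then add each hit after an uninhibited polymerase reaction has finished, or to a matching pyrophosphate standard, and see whether the light still falls. Confirm inhibition by measuring RNA directly, for example by primer extension on a gel.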